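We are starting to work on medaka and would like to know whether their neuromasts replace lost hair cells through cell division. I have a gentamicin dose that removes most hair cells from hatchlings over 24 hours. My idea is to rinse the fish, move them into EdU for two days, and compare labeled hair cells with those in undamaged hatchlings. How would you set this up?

Put the EdU in with the gentamicin for all 24 hours, then chase in plain medium for 48 hours. Give controls EdU alone on the same schedule.

Regeneration probably begins as the first hair cells die. Precursors that finish copying their DNA before the rinse can escape a later label, leaving damaged fish looking like growing controls.

The evidence for this is thin and comes from zebrafish, so pilot EdU during exposure, after it and across both, starting at 500 µM. Adopt a window in which damaged hatchlings clearly exceed controls.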